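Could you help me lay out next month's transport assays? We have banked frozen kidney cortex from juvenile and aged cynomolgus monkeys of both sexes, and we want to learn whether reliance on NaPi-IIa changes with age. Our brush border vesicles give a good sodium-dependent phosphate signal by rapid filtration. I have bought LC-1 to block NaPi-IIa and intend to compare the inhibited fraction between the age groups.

Order BAY-767, a selective NaPi-IIa inhibitor, before you thaw anything. Despite its published target, LC-1 shuts down the entire SLC34 family: NaPi-IIa, IIb, and IIc. In human vesicles, that adds roughly 20–40 percentage points to the apparent NaPi-IIa share. I can't give you a monkey figure, but a shift from IIa to IIc with age could be invisible with LC-1 alone.

First, establish the conditions. Check that ten seconds at 25°C and pH 7.4 falls within linear uptake. Run concentration curves for each compound on the vesicles themselves, spanning 1 nM to 100 µM, instead of borrowing doses from cell culture. Expect the strongest block with 100 µM in the uptake solution. Neither dissolves beyond that, so record whether the curves actually flatten. Because the selectivity evidence comes from expression systems, verify your chosen doses against all three monkey transporters, and do likewise for any replacement compound.

Next, give every preparation three arms: vehicle, BAY-767, and LC-1. Each arm needs three NaCl tubes and three KCl tubes, with DMSO held at 1%. Call the NaCl-minus-KCl differences V, S, and P, in that order.

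Then work out each monkey's percentages and summarize them by age and sex.

- NaPi-IIa accounts for 100 × (V − S)/V, which is your main outcome.
- NaPi-IIb/c accounts for 100 × (S − P)/V.
- Other transporters account for 100 × P/V.

Accept a run only if V ≥ S ≥ P within error and neither drug alters phosphate uptake in KCl or sodium-driven leucine uptake. Too little block by BAY-767 moves apparent activity from IIa to IIb/c, and cross-inhibition moves it the other way. Too little block by LC-1 enlarges the last category.

When you write up, leave IIb/c combined and the remainder unidentified, and present the findings as vesicle transport rather than whole-animal reabsorption.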